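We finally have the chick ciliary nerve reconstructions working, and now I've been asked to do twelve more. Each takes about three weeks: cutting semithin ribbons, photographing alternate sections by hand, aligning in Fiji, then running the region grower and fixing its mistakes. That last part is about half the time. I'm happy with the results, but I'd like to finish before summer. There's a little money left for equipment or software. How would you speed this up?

I'd tackle the corrections first, since they account for about 18 of your 36 weeks. Skipping sections probably adds to them if many axons are under 4 µm, because seeds miss small profiles more often. Photograph every section over a short stretch, compare total corrections, and switch if the saving outweighs the extra photography.

For a potentially bigger gain, use your finished reconstructions to train a Cellpose model, then link its outlines between sections by overlap, reviewing mainly where tracks end, merge or jump in size. It's free, so spend the money on a GPU if you lack one.

Give this a week, and time the corrections on a nerve excluded from training. If errors mostly affect whole sections at once, try elastic alignment in TrakEM2 instead.

Any remaining money is best spent on slide scanner time or student proofreading, while you cut the next nerve. Halving both corrections and the other work still leaves 18 weeks, so agree now which specimens matter most.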